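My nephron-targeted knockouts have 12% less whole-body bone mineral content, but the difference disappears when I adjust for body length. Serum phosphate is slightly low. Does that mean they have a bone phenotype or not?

They have a growth phenotype, but so far no evidence of a bone deficit beyond their smaller size. Bone mineral content depends strongly on how large the skeleton is, and your adjustment says they have about the expected amount for their length. The 12% difference is still real. Since the knockout presumably causes the shortness, adjusting for length removes part of its effect, so report both results.

I wouldn't call the bones normal yet, because whole-body DXA mostly reflects cortical bone and can miss trabecular loss or a mild mineralization defect. Look at the confidence interval on the adjusted difference too, as a small study can lose significance while leaving room for a meaningful deficit. Use a regression with genotype, length and sex, rather than dividing mineral content by length.

The likeliest explanation is generally slower growth from the kidney defect, through mild phosphate wasting, acidosis or reduced food intake. The alternative worth testing is mild rickets or osteomalacia, since low phosphate can both shorten bones and impair their mineralization. If your driver is γGT-Cre, also test the spine for recombination and radiograph it and the tail. That driver can delete in spine while long bone tests negative, which, depending on the gene, might deform vertebrae and shorten the body independently of the kidney.

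The most useful next step is femoral microCT on about eight to ten mice per genotype, matched for age and sex, measuring length, trabecular bone volume fraction, cortical thickness and tissue mineral density. Alongside that, measure phosphate and creatinine in paired serum and urine, plus calcium, alkaline phosphatase, bicarbonate, PTH and FGF23. Sample at the same time of day and avoid hemolysis, which raises measured phosphate.

Give calcein about seven and two days before collection, and keep one tibia undecalcified so that you can assess osteoid and mineralization without breeding another cohort. Widened growth plates, excess osteoid or smeared labels would establish a mineralization defect, and a phosphate-supplemented diet would then test its cause. If structure and histology are normal for their size, describe the mice as having reduced growth with proportionately lower bone mass.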